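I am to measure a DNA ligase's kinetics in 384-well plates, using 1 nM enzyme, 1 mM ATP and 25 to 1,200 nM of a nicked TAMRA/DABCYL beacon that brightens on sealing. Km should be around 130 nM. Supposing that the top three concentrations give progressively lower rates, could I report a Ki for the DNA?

ATP depletion is the obvious worry, but ATP exceeds even the highest substrate concentration some eight hundredfold. What bothers me more is trusting a material across such a wide range, when molecules at close quarters can mask each other's effects. A plant extract can damage cells less at higher doses, possibly because its harmful components drop out of solution. My beacon could likewise give less response when plentiful, and I would blame the ligase.

So the downturn alone would not justify a Ki. One beacon of this kind brightens late above about 300 nM, for reasons unproven, while sealing seems unaffected up to 1,200 nM. I'll put eight points between 11 and 225 nM and keep the high wells to look for lags. I'll also run early-stopped reactions with end-labelled, quencher-free DNA on a urea gel, and fit inhibition only if the amount of product falls there too.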